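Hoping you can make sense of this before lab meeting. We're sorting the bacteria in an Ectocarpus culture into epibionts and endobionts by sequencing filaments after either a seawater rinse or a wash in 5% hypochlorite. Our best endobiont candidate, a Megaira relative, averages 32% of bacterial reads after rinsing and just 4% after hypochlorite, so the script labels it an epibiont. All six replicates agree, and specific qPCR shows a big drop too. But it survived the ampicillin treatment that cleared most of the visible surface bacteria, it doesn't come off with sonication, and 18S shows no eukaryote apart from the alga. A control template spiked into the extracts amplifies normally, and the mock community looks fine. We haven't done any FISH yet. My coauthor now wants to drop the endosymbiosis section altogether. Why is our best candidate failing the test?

Most likely the test is failing your candidate, because hypochlorite can deplete real endobionts too. It may be destroying DNA inside the alga, though that is unproven and needs checking. Ectocarpus filaments are one cell thick, so every cell is exposed, and 5% is harsh. Megaira relatives are characteristically intracellular, and resistance to sonication fits that. Ampicillin survival is weaker support, since Rickettsiales are often insensitive anyway. Your spike and mock community check amplification and sequencing, but cannot detect DNA lost before extraction, which would lower both reads and qPCR in all six replicates.

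Before lab meeting, run algal nuclear and plastid qPCR on the existing extracts, compared per amount of starting material. A drop after bleaching would show that the treatment reached the interior. Also look at freshly treated filaments for pigment loss and collapsed contents. Stable host DNA and intact cells would make the less likely alternatives worth pursuing: a firmly attached or wall-embedded bacterium, or an endobiont with an abundant extracellular stage.

Then do FISH on unbleached filaments, using a Megaira-specific probe, a nonsense control, calcofluor for the walls and orthogonal views of confocal stacks. If autofluorescence swamps the signal, try ethanol clearing or CARD-FISH. Should you still need a wash, test 0.05 to 0.5% hypochlorite for 30 to 60 seconds, quench with thiosulfate and accept only a dose that preserves plastid DNA.

Keep the section, giving both percentages and calling your candidate closely associated, with its location unresolved until FISH is done. Relabel the script's other epibiont calls the same way, since depletion alone cannot place a bacterium inside or outside.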